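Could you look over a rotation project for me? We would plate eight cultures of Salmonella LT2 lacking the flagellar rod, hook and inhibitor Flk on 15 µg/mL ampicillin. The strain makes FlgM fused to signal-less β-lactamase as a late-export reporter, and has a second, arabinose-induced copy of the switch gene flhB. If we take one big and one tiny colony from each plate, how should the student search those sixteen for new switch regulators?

Have the student delete fliP in copies of all sixteen, disabling flagellar export, and restreak them on the selection medium. In your strain, secY mutants can be around half of colonies picked that way, and they stay resistant without FliP. Set aside whatever still grows.

Look beyond regulators in the rest. This selection also yields pore mutations in fliP, fliQ and fliR, which need the hook-length ruler FliK although no hook exists. Map every isolate that lost resistance, and sequence flhBAE and fliE–fliR from the original stocks first.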